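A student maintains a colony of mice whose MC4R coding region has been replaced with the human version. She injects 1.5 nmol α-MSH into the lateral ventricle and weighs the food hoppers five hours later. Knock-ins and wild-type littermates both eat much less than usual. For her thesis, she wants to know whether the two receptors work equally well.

**1. Has she shown equivalence?**

No. Nanomole doses can push even an insensitive receptor to maximal feeding suppression.

**2. What should she inject instead?**

She should compare vehicle, the lowest α-MSH dose dependable in littermates, and fivefold more. Roughly 40 and 200 pmol are provisional choices, which she should verify in wild types.

**3. What would reveal reduced sensitivity?**

Knock-ins would respond weakly at the lower dose but normally at the higher, which confirms that they can respond. A genotype-by-dose interaction in baseline-normalized intake must support that pattern.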